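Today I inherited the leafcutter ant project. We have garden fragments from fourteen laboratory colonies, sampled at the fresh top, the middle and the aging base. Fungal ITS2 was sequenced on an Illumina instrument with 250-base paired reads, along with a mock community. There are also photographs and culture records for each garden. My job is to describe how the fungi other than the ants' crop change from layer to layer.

My first instinct is to leave the reads whole, since ITS2 varies in length. But forward reads can collapse in quality in specific taxa, near base 125 for Trichoderma and 200 for Meyerozyma. With only truncQ=2, those pairs would fail filtering or merging, and an overgrown layer might look clean. A looser maxEE would not repair the overlap. The essential thing is to cut each read where it goes bad, before filtering.

1. I will remove primers and read-through and view both quality profiles for every fragment. Sudden drops or spreading quartiles in some samples are clues, although rare taxa may show nothing.
2. I will run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on everything, retaining pairs only when both mates survive.
3. I will call filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, learn errors from that output, denoise and merge.
4. I will divide each sample's count at every stage by its raw count and look into unusually heavy losses.
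5. I will rerun without Trimmomatic and calculate log2(trimmed relative abundance / untrimmed relative abundance) per genus and sample. Newly detected genera get their own list. I need counts too, because restoring one genus pushes down the other proportions.
6. I will check against the photographs, the cultures and the mock, confirming that it includes the genera I expect. If it was mixed by DNA mass, genome sizes and ITS copy numbers will make agreement approximate.

The cost is overlap. My two read lengths must total at least the amplicon length plus 12 bases. If long amplicons go missing, I will try milder trimming, concatenation or forward reads alone.

The evidence is limited to ant gardens and simple mocks, the cause is unconfirmed, and these window settings may not be ideal. My side-by-side run will show how much they matter here.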